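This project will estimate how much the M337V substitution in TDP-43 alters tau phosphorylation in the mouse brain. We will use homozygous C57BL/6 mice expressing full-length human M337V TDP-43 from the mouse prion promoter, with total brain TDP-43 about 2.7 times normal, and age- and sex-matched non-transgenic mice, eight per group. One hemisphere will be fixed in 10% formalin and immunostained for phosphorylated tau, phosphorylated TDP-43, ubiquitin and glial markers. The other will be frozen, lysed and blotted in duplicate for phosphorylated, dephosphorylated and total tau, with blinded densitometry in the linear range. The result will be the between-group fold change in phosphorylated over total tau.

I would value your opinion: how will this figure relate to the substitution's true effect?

Let's write down what separates our two groups. One has normal amounts of mouse TDP-43. The other has the M337V substitution, but also the human protein, 2.7 times the total dose, and a homozygous transgene insertion. Our fold change collects all of those differences, whereas the substitution's effect is the difference between mutant and wild-type protein at the same dose.

For the two figures to agree, the extra TDP-43 would have to do almost nothing to tau phosphorylation. Can we assume that? TDP-43 tightly regulates its own level and controls the processing of many RNAs. A two- to threefold excess of even the wild-type protein is neurotoxic in mice, producing gliosis, ubiquitin accumulation, phosphorylated TDP-43 and motor impairment. Tau phosphorylation responds readily to stress kinases and reduced phosphatase activity, and even to the low body temperature of a sick mouse. So overexpression could plausibly account for most or all of any increase we see.

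We might also wonder whether the insertion disrupts a gene, since both chromosomes carry it. That is possible, but it requires an unlucky location, whereas the excess protein is certain, so we can rank it well below dose.

Does anything in our measurements separate these causes? Dividing by total tau corrects for tau abundance, and the staining tells us whether there is pathology, but neither tells us what caused it.

We should therefore read the figure as the effect of overexpressing human M337V TDP-43 in this line. It will most likely overstate the substitution's own effect, and it could be well above one even if the substitution does nothing. To isolate M337V, we need mice expressing wild-type human TDP-43 from the same promoter, matched for protein level and regional distribution, and we take the mutant-to-wild-type ratio, keeping the non-transgenics as a baseline. Alternatively, we can compare an M337V knock-in with its wild-type littermates.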